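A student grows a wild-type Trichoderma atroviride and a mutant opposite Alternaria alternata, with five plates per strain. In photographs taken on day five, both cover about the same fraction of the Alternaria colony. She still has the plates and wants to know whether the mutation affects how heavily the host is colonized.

**Does matching coverage settle her question?**

No. One strain could grow more densely over that area or spread unseen beneath the surface.

**What should she sample?**

She should take all mycelium inside each Alternaria outline, from the overgrowth down to the layer touching the agar, and homogenize each harvest separately.

**What should she measure?**

She should count Trichoderma DNA copies in a weighed portion by absolute qPCR, using known standards and specific primers whose target has equal copy number in both strains. She then scales to whole-colony totals and compares their logarithms.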